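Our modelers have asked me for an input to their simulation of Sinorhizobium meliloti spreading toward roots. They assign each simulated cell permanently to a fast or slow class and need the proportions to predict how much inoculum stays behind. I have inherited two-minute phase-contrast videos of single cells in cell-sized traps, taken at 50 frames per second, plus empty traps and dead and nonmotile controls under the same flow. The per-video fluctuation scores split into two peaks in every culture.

The word that worries me is "permanently." A trapped swimmer can drop into a long slow spell and then recover. If I hand over the lower peak's weight, cells filmed during those spells become lifelong stragglers in the model, and it leaves too much inoculum behind. Every culture would share that error. I need to separate cells that stay slow from time spent slow.

I'll start with mean trap intensity in each frame and compute M(t), the SD within a sliding 5-second window divided by the empty-trap SD. The controls get the same treatment. I won't remove cells for looking nonmotile, as that might cost about half the low group.

Next I'll pool the windows, giving every cell equal weight. If two modes emerge, my threshold is the crossing of two fitted, weighted Gaussians. If they don't, the modelers get a continuous distribution.

Then comes the important part, which is plotting single-cell traces to see whether they occupy both levels. For each cell I'll measure slow-spell lengths and q, the share of windows under threshold. I'll provisionally treat q above 0.9 as persistently slow, below 0.1 as persistently fast, and anything between as switching. Those limits are unvalidated, so I'll vary them and the window.

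The model's slow class should get only the persistently slow fraction, since everything else can swim fast. My report will also give all three fractions, mean q, the observation time, and how many persistently slow cells resemble nonmotile controls. Intervals will come from resampling cultures and cells, since windows overlap.

Two minutes may be too short. I'll truncate the videos, and if the fraction is still declining at full length, I'll supply it as an upper bound and request longer recordings. I can't predict the bias, so I'll compare against the old peak weight, which stands if nothing switches.

Finally, M isn't a speed, and switching may depend on trap shape. The spreading prediction still needs unconfined tracks.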